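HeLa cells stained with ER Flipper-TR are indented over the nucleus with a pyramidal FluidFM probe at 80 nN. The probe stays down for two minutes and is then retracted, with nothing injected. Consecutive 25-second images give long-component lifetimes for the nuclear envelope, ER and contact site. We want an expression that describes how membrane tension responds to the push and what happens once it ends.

Build each region's signal from the events the cell experiences. Let B be baseline and L the loading response. The last image in contact reads H = B + L.

Before the next image is complete, relaxation removes R, drift or continued creep adds D, and the tip's exit adds S. That image reads P = H − R + D + S. The measurable withdrawal response is therefore:

W = P − H = S − R + D.

Simple unloading assumes S = 0. Since R cannot be negative, it predicts W ≤ D, however slow the recovery. Finding W > D thus requires an added contribution.

Calculate W per cell, and estimate D over matching times from untouched cells and cells kept indented. After deep pyramidal indentation, expect W to exceed both at the envelope and ER, probably through renewed stress. Do not fit it as relaxation.

Because S and R cannot be separated here, measure recovery with sharpened cylinders, for which W is near zero or slightly negative. Their more local loading also reveals cytoskeletal drug effects that pyramids can obscure.

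The evidence is narrow and the dye reports lipid packing, so confirm W in a pilot and interpret its cause cautiously.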